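It is tempting to call a DNA-cutting enzyme inactive when fission yeast survive it. Near an expendable chromosome tip, however, efficient cutting can leave almost every cell alive, because the broken chromosome gains a new end by recombination. An indirect test misses any event that doesn't complete the further steps leading to its signal.

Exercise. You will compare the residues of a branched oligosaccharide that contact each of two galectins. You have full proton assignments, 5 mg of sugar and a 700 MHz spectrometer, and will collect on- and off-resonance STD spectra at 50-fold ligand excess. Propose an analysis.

Solution. As a cut need not cause death, a contact need not produce STD. The proton must also remain detectable, and binding can broaden it into the baseline, probably by chemical exchange. Immediate normalisation would understate that residue and exaggerate the others. A yeast geneticist can move the target, but you cannot move the epitope, so you need another sign of contact.

First record the free sugar in matching buffer, at the same field and temperature. Compare its lines with each galectin's off-resonance spectrum. Without marked selective broadening, calculate (I_off − I_on)/I_off and normalise to the strongest proton. With severe, selective, protein-induced broadening, assign no percentages for that galectin. List the broadened protons as probable participants, add those with clear STD, and compare the proteins qualitatively.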